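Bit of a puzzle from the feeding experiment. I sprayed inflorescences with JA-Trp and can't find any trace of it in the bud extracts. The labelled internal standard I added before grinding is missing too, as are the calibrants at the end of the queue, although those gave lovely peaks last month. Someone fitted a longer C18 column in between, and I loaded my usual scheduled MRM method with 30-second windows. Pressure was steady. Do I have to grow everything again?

Probably not, so hang on to those extracts. The longer column has almost certainly pushed JA-Trp outside your 30-second window. The calibrants never went through the plants or the extraction, so their disappearance points to the measurement.

Inject a mid-range calibrant with scheduling turned off, monitoring both JA-Trp and the internal standard, and extend the high-organic hold so that they have time to elute. Once you find them, recentre the windows, widen them to 60 to 90 seconds and lengthen re-equilibration to suit the column. Check the divert valve timing and your other analytes too, then reinject. The old files can't help, because nothing was recorded for those transitions outside the windows.

If there is still no peak, infuse a freshly diluted standard. A good signal points to the LC side or degraded calibrants, so check the mobile phases and inject that fresh dilution. No signal points to the source, polarity, transitions or the stock itself.

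Meanwhile, recap the vials and keep them dark at -20 °C or colder. You would only need more plants if the extracts are used up or degraded and you have no frozen tissue. When JA-Trp does appear, remember that some may be spray residue, so it won't by itself prove uptake.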